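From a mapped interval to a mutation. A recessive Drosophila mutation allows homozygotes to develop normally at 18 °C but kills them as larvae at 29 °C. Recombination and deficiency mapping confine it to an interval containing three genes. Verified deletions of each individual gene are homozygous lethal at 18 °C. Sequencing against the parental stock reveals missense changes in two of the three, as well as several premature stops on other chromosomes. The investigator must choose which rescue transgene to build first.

Before ranking variants in a conditional mutant, ask whether an animal with no gene product could live at the permissive temperature. If it could, heat sensitivity may reflect the absence of something required only in the heat, and truncations and apparently dispensable genes must stay under consideration.

In this interval, losing any one gene is already lethal at 18 °C. The healthy homozygotes must therefore retain the function of all three, and the conventional preference for missense alleles is justified. The stops on other chromosomes are excluded by the mapping.

Align each of the two altered proteins with its orthologs and inspect a structure or model. Favor the substitution at the more conserved position, particularly if it disturbs a buried core or a binding surface. Build a wild-type genomic transgene for that gene, cross it into the mutant background, and score survival to adulthood at 29 °C against siblings without it. A matching transgene carrying the substitution, inserted at the same site, should rescue poorly or not at all. If the first gene fails to rescue, test the second.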